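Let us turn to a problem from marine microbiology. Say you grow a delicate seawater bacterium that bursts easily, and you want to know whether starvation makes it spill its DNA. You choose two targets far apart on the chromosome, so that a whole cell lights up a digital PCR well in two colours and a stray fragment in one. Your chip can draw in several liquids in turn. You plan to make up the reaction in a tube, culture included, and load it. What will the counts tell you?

Look at that tube, where a delicate cell is sitting in PCR reagents while its DNA is still free to go anywhere. Those reagents lyse Neisseria gonorrhoeae. Your marine organism may or may not share that weakness, but if it does, you could lose two-colour wells, gain one-colour wells, and blame starvation. Being quick buys you a shorter exposure, but you still have one.

So use what your chip offers. Dilute the cells in their own medium until most wells will be empty, and load that suspension alone. Next draw in the PCR mix, seal with oil right away, and cycle. Now a cell meets the reagents only after it has reached a well. Run some culture supernatant too, so you can recognise free DNA.

This gives sensible counts for gonococci, though I cannot promise that it beats a fast premix. Divide one culture and try both, with replicates and equal inputs. If premixing costs you doubles or adds singles, it is distorting the answer. For the starvation experiment, put the cells in first.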